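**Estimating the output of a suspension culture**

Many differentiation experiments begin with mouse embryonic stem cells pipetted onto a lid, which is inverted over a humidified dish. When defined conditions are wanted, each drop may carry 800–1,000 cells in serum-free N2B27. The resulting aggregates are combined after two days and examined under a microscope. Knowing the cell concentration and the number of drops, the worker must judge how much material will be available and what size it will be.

Under these conditions, a drop typically gives rise to several aggregates that differ in size. Equating aggregates with drops therefore predicts too few objects, and makes them too large and too similar. That shortcut works for drops with serum and LIF, and for N2B27 in round-bottomed wells, but a protocol is a useful guide only when both medium and vessel match.

Shortly before combining the drops, photograph about ten and find the average number of aggregates, k. Do this for your own cells, because the supporting evidence is narrow and qualitative. Then calculate:

Expected yield = drops × k × fraction recovered

Mean starting cells per aggregate ≤ cells per drop / k

Base the imaging settings and debris threshold on the same photographs, treating small aggregates as full members of the population. Give counts per drop and the whole size distribution. A harvest well under the estimate suggests loss, fusion or too high a threshold.

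Where uniformity is essential, seed non-adherent, round-bottomed wells instead, confirm single aggregates at 48 hours and keep them separate.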